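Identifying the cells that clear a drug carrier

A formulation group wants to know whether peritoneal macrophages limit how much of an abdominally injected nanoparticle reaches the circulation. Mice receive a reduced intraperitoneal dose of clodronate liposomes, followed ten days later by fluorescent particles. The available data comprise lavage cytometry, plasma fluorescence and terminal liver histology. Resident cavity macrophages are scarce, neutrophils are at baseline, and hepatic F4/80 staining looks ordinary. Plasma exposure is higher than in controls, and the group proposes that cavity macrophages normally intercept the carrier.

That interpretation requires the liver to be unaffected, which is unlikely. Liposomes leave the abdomen in lymph and enter the bloodstream, and even one-sixteenth of a conventional dose removes most Kupffer cells in a day. Monocyte-derived cells take their place, displaying F4/80 and eventually CLEC4F. Histology can therefore look normal in an organ whose main particle-clearing population has been exchanged. A sound design has six steps.

First, dilute 12.5 µl of 5 mg/ml stock to 250 µl with PBS, giving 0.0625 mg per adult mouse. This can clear resident cavity macrophages without overt neutrophilia, although liver loss should still be expected.

Second, take lavage, liver and omentum from treated and control groups at 24 hours, at particle injection and at termination. The earliest samples expose depletion before repopulation masks it.

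Third, define Kupffer cells as F4/80-high and CD11b-intermediate. Requiring TIM4 would discard the recruits, which initially lack it. Report the total and the TIM4-positive proportion. A normal total with a depressed proportion indicates replacement.

Fourth, divide omental macrophages by CD102 and compare TIM4 within each subset, because TIM4 is normally concentrated among CD102-positive cells.

Fifth, in prolonged experiments, establish origin through fate mapping or shielded bone marrow chimeras. Recruits can turn on TIM4, making turnover look progressively smaller.

Sixth, test the cavity's contribution independently. Give 100,000–200,000 purified congenic cavity macrophages eight days after depletion and ask whether plasma exposure returns toward control values. Trace the donors, since some may settle in the omentum. Without such a test, the increased exposure can be assigned only to macrophage depletion at multiple sites.

The supporting evidence is narrow, and partial omental loss is inferred from TIM4 staining, so each laboratory should measure depletion with its own strain and liposomes. Whether a still smaller dose spares the liver is unresolved. Particle uptake by replacement Kupffer cells also needs direct measurement.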